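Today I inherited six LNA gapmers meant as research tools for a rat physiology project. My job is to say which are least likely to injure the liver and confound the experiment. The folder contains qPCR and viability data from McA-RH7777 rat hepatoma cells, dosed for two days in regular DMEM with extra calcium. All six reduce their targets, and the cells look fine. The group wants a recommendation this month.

I first need to know whether these cells could have looked anything other than fine. The qPCR only proves delivery. Hepatoma cells with glucose available can get much of their ATP from glycolysis, and gapmer toxicity appears to be partly mitochondrial. Even an oligo that damages mouse liver can give a feeble response under those conditions. Swapping in galactose should make the cells rely on oxidative phosphorylation and show death and caspase activation more plainly. Low-glucose DMEM will not do, as it still contains about 5.5 mM.

1. For each 50 mL, I will combine 43.55 mL glucose-free DMEM with 5 mL FBS (10%), 0.5 mL of 1 M galactose (10 mM) and 0.45 mL of 1 M CaCl₂ (9 mM added). The last 0.5 mL is for oligo. A base with 4 mM glutamine and 1 mM pyruvate is conventional.
2. I will make a second bottle that differs only in having glucose as its sugar.
3. I will titrate all six to 3 µM in both media, together with known hepatotoxic and tolerated gapmers, preferably ones with rat data.
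4. I will measure viability and caspase 3/7 on days two through five, then settle on whichever times separate those controls best. Cell loss may take three days.
5. I will subtract background and divide by oligo-free wells from the same bottle, since the sugar itself affects growth.
6. I will reject the run unless untreated galactose cells stay healthy and the controls diverge.
7. Using cutoffs from the controls, I will flag concentration-dependent effects in galactose even where glucose looks normal. Then I will check death with propidium iodide and depolarization with JC-1.

The evidence with gapmers is thin, and I cannot assume it extends to this rat line, so I need to calibrate with compounds already given to rats. My recommendation must also say that immune-mediated injury could be missed, and that caspase activity in a dish does not prove apoptosis in the liver.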